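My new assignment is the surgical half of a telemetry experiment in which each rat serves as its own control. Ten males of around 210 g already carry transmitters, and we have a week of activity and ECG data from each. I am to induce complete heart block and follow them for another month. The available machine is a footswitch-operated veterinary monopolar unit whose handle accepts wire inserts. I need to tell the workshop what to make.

Every death would also waste a baseline, so survival drives the design. A sharp insert would reach the node, but live needles seize in heart muscle and tear it open as they come out. A different handle won't change that. Surface contact is enough for durable block.

I will order a straight insert about 3 cm long and 0.8 mm wide, with a polished, rounded end. I must refuse a sturdier 2 mm version, which would probably touch the aorta and cause a fatal bleed.

Through a right thoracotomy, I will swab the auricle aside and place the end softly between the fat pad and aorta, on the muscle and off the vessel. My starting dose is 25 W of coagulation current for 3 seconds, repeated once if there is no block at one minute. Each rat then gets two hours of close watching.

Success is uneven across labs, so I will check survival and persistent block in a few unimplanted rats first. Afterward, telemetry can reveal intermittent conduction that brief ECGs would miss.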